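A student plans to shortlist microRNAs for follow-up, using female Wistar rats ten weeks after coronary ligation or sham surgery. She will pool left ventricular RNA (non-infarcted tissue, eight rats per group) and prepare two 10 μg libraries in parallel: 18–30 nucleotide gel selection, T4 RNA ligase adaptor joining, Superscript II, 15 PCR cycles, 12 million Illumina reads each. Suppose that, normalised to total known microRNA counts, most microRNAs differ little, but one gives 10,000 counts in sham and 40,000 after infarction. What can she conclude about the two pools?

Let's follow one copy of this microRNA. In the ventricle it sits protected inside Argonaute, at a level shaped by ten weeks of remodelling. The minutes between excision and freezing are short compared with the hours to days that most microRNAs last, and lysis stops further turnover. It then joins RNA from seven other rats and runs within the 18–30 nucleotide window, still carrying the ends that the ligase needs.

Now it meets the adaptors, and here we might worry. Its sequence and folding could make it ligate many times better or worse than its neighbours, with reverse transcription and 15 PCR cycles adding smaller preferences. But its identical counterpart in the other tube meets the same adaptors and enzymes. If we capture a tenth of the copies in each, that tenth cancels in the ratio. A false result would need a fourfold difference in capture of this sequence between parallel libraries while most others stayed level, which is unlikely.

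Next its copies land on the flow cell. Counting noise is roughly 100 on 10,000 and 200 on 40,000, or 1% and 0.5%. Library preparation adds more scatter, but the steady majority tells us that this is well short of fourfold. That majority also reassures us about normalisation, since a distorted total would shift them all together.

What our molecule has lost is the identity of its rat. We would see the same result if all eight animals rose fourfold or if one rose twenty-five-fold, so pooling limits what we can say about individuals, while leaving the comparison of pools intact.

She can conclude that this microRNA is about four times as abundant, relative to total known microRNAs, in the infarction pool as in the sham pool. It belongs on her shortlist, and RT-qPCR on the individual rats' RNA will show how consistently they share the increase.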